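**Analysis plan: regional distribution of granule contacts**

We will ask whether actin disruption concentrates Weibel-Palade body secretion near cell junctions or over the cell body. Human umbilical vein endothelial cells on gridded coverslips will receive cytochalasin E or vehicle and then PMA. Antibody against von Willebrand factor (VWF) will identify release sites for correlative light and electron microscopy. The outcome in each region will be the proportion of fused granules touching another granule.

The customary approach is to mark sites with antibody during stimulation, but this changes the outcome being mapped. In these cells, antibody combined with cytochalasin E lifts contacts from approximately one fused granule in ten to one in two. Antibody by itself has a slight effect, and the drug by itself gives no increase.

**Samples.** Antibody will therefore be absent until fixation. Cells will receive 1 µM drug or vehicle for 15 minutes, continued through 10 minutes of 100 ng/ml PMA, with pH matched. External VWF will then be labelled on fixed cells with antibody, a fluorescent tag and 10 nm gold.

**Scoring.** Regions will be defined beforehand. A blinded observer will score serial sections from at least three independent experiments. For each region and experiment, we will divide contacting fused granules by all fused granules, then subtract the vehicle value from the drug value.

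**Interpretation.** A regional excess will be described as contact unless live imaging confirms merging. We will attribute a hotspot to cytochalasin E only if it appears in cells stimulated without antibody.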